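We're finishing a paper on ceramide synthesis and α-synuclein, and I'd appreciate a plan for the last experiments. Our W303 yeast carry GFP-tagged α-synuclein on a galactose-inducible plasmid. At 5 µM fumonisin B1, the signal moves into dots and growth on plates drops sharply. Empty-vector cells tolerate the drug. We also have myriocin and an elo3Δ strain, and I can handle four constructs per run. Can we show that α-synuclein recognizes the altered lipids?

First find out whether an inert protein at the same membrane does the same thing. With fumonisin B1, normally harmless anchored GFP can form dots in most cells and severely impair growth, while soluble GFP is unaffected. That could account for your whole effect, and empty vector would never reveal it.

Start by placing the final nine residues of Ras2 at the very end of GFP's C terminus so that they can be lipidated. If time permits, repeat with Ste18's, which may take a different route.

Give your four places to α-synuclein, anchored GFP, soluble GFP and the weakly binding A30P mutant, keeping the plasmid and promoter identical. Anchored GFP matters most, since the last two hardly burden trafficking. Before treating anything, confirm that it reaches the plasma membrane and does no harm in W303. Use an anti-GFP blot to check that its level resembles α-synuclein's.

Next, test all four with both drugs and in elo3Δ, alongside solvent and wild-type references. Titrate upward from low doses, since 5 µM fumonisin B1 or 1 µM myriocin can already hit some constructs hard on galactose. Stay where soluble GFP cells grow well.

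Image after roughly six hours of induction and read growth after roughly three days. Keep those results apart, as cells full of dots may grow almost normally. Calculate R = perturbed growth / unperturbed growth for each construct.

If anchored GFP has similar dots and a similar R, report a general defect in handling membrane-targeted proteins and drop the recognition claim. If α-synuclein's R is clearly lower, only the extra toxicity is a candidate for specificity. Should you submit without this control, say that any abundant membrane-targeted protein might act likewise.

Finally, matching phenotypes would not prove one mechanism, because α-synuclein binds through an amphipathic helix and the control through lipid anchors. The support here is yeast imaging and qualitative spotting, so don't extend it to oxidative stress, lifespan or neurons without testing them.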